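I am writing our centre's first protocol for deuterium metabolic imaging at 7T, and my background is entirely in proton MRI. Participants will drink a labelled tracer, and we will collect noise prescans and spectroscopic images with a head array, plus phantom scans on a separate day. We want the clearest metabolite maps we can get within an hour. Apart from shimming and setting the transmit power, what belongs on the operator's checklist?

Add the main lighting breaker. The lights in a magnet room can put noise into the deuterium receive channels, and turning that breaker off lowers it. A room darkened in the usual way is probably still somewhat noisier, although that is an inference from one room and coil, and the cause has not been pinned down.

Before your first booking, ask facilities what the breaker supplies and whether you may use it. The intercom, oxygen monitor, ventilation and emergency lights must all remain available.

At each visit, tell the participant it will be dark, shut the RF door and switch off the breaker, even if the lamps are already out. Check that you can still monitor them, and only then start the noise prescan. Power goes back on after the last acquisition and before you bring them out.

Follow the same routine on phantom days. That is a precaution to keep the noise covariance similar, as your quantification will assume.

You can relax the rule if repeated local noise tests, with session equipment running, find switch and breaker equally quiet and interference-free. Until then, make breaker off your standard.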